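Dear student,

Virologists add acidification blockers to learn whether a virus needs a cell's acidic compartments. A blocker present throughout can leave final yield normal, although the same dose introduced during rapid replication cuts it sharply. Possibly the cells compensate, or possibly the sudden change does the damage.

Fly biologists use cold, short days to halt egg development. Yolk becomes scarce by about three weeks, then reappears in the unchanged cold, probably because arrest weakens. In both cases, long exposure hides how strongly the system can respond.

Now to your project.

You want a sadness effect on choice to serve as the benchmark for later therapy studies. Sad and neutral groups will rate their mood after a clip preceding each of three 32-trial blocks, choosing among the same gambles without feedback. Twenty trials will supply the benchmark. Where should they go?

Your participants also face prolonged treatment, and may grow less responsive. Read clips for blocker or cold, and gambling for yield or yolk: late measurements would set your benchmark too low. The shared pattern implies no shared mechanism, and unlike those researchers, you shouldn't wait for a sensitive period midway.

Fresh clips can keep moving mood ratings while their pull on choices weakens with every block. Dividing your trials evenly may cost a third to a half of the effect. Put all twenty after the first clip, preregister that comparison, and keep the same placement in the therapy studies.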